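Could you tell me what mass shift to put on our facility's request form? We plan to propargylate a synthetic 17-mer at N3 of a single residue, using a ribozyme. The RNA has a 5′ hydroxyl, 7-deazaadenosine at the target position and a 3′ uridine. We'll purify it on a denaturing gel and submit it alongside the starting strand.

An alkylated base facing further handling makes me pause, because conditions chosen for one purpose can do additional chemistry. A maleimide dye meant for a protein's cysteine, for example, also attaches to amines during long incubations.

Such surprises require a susceptible group. Ordinary N3-propargyladenosine has one: during gel purification its ring probably opens and loses a formyl group, turning +38 Da into +28 Da and making a successful reaction look wrong.

Your target, however, is 7-deazaadenosine, whose propargyl adduct doesn't undergo that conversion. Simple addition gives the right answer. Enter +38.02 Da relative to your starting strand, and purify and submit the RNA as planned.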